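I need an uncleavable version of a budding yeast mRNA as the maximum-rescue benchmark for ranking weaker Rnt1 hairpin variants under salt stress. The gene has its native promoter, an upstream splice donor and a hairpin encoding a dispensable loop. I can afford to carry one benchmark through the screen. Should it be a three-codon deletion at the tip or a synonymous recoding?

Most people would fear that the deletion harms the protein, but a dispensable loop makes that unlikely. I'm more interested in whether your benchmark gains an activity while losing one. Rewritten sequence can attract different machinery, and a standard that suffers a fresh loss no longer marks the top of the scale.

Here, recoded bases could form an acceptor for your donor, probably committing some transcripts to spliceosome-mediated decay. Your ceiling would sit too low, and partly cleaved variants could appear fully protected.

I would take the deletion, because synonymous alleles can under-rescue even with no cleavage left. Inspect its new join, and the variants too, for acceptor motifs. Confirm protein function, loss of cleavage, and absence of new splice junctions by RT-PCR. If you still prefer recoding, compare it with the deletion in a small pilot. Should it rescue less, mutate the donor both alone and in the recoded gene. Restoration specific to the recoded allele would implicate splicing, and the deletion should then be your benchmark.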